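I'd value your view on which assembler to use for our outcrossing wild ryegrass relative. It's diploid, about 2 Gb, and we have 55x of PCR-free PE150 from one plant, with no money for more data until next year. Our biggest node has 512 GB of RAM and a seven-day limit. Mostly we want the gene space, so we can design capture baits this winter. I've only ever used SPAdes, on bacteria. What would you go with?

I'd use MEGAHIT. It should handle your roughly 110 Gb of reads within both limits, whereas SPAdes could easily run out of memory. Expect a fragmented assembly with most exons present, which is enough for baits.

- Trim with fastp, then run KMC and GenomeScope at k=21 to estimate heterozygosity.
- Start with MEGAHIT's default k-mer series and cap memory near 450 GB. If the job times out, resume with --continue.
- Reduce separately assembled alleles with Redundans, comparing Poales BUSCO scores before and after to catch overpurging. Don't judge by total length, since short allelic copies can inflate it while real sequence is missing.
- Locate exons by aligning Lolium perenne and Brachypodium proteins with miniprot.
- Remap the reads, call SNPs and favour targets near single-copy depth. Half depth with few SNPs suggests a leftover allele, and high depth with excess SNPs suggests repeats or collapsed paralogues.
- Tile 120 nt baits at about 2x, screening out repeats and organellar matches. One allele is enough, as capture tolerates around 5 to 10% divergence.

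If gene recovery is poor, try ABySS in Bloom filter mode at a few k values from 64 to 96. Platanus is worth trying if allelic duplication dominates, though it is more demanding. If its output shatters, try a neighbouring k-mer step before giving up on it. If your plant is very close to L. perenne, mapping to that reference and calling consensus exons may be all you need.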